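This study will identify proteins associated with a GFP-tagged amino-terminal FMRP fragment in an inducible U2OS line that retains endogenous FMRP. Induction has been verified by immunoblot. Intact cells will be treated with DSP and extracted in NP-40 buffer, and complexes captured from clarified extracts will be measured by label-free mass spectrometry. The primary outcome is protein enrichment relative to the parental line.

The DSP dose will be fixed first, using a titration centered on 10 µM. Conventional doses of 0.5–2 mM can be about a hundred times too high for this bait, sending most of it into the discarded pellet, probably through network formation. Neither a short twofold dilution series nor later normalization can be relied on to correct that loss.

Cultures matched for density and volume will receive 0, 0.5, 1, 5, 10, 25, 50 or 100 µM for 30 minutes at room temperature. Following quenching and extraction, equal cell equivalents of each fraction will be immunoblotted under reducing conditions. For both the fragment and endogenous FMRP, we will calculate R = pellet signal / soluble signal. We will adopt the highest concentration preceding a clear increase in either R over its zero-dose value. If 0.5 µM already increases R, the series will extend downward.

The benefit of such light crosslinking is unproven, so we will examine non-reducing gels and partner recovery against untreated samples. After verifying bait enrichment, we will score at least three replicates against identically crosslinked parental cells. Hits will be reported as possibly indirect. Any change in induction or buffer will require a new titration.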